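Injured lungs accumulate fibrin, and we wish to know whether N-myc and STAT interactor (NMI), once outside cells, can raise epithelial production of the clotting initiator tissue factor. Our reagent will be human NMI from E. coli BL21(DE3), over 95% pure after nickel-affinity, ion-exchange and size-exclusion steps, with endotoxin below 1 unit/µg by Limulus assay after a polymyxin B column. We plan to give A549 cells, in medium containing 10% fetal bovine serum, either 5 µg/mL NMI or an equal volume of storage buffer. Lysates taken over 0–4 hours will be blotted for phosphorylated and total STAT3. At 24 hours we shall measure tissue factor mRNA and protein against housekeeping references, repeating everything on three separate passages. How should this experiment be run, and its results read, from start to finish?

My first thought is what accompanies a protein made in E. coli. At 5 µg/mL, the endotoxin limit allows up to 5 units/mL, roughly 0.5 ng/mL of lipopolysaccharide, and storage buffer would not control for it. That could induce tissue factor in monocytes. A549 cells, however, have little functional TLR4–MD-2 signalling and generally need far higher doses to respond even modestly, despite the soluble CD14 in serum. The contamination would probably have to be a hundredfold or more above this ceiling to matter, so I consider it an unlikely explanation for a clear response.

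I also wonder about serum, since fresh serum itself induces tissue factor. A medium change at dosing could raise the baseline and obscure a modest effect. Both arms would share that disturbance, though, and I can avoid it by adding NMI or buffer directly to the existing medium.

So I would run the experiment essentially as planned. I would seed equally, feed the day before, and treat at about 70–80% confluence. I would lyse both arms at 0, 15, 30, 60, 120 and 240 minutes with phosphatase inhibitors, and compare phospho-Tyr705 with total STAT3, using IL-6 or oncostatin M as a positive control. At 24 hours I would measure F3 mRNA and tissue factor protein against stable references, saving some early RNA too because the transcript can peak within hours. A well given 0.5 ng/mL lipopolysaccharide is a cheap confirmation, and I expect it to resemble buffer. If tissue factor mRNA and protein rise over time-matched buffer across the three passages, I would conclude that extracellular NMI increases its production in A549 cells. An earlier phospho-STAT3 rise would show accompanying activation, with inhibition or knockdown needed to establish dependence. A flat result would mean no detectable effect at this dose in this line.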